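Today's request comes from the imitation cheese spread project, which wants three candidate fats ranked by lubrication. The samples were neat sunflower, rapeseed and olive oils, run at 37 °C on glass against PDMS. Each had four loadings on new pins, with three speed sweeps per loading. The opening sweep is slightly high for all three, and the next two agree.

Can I drop that opening sweep? With finished spreads I would keep it as my main curve, because rubbing may break the emulsion and coat the contact with fat. But these are neat oils, with no droplets to merge, so a small shared decline points to the new pins bedding in. I'll discard sweep one as ordinary running-in and average the other two within each loading. Then I'll rank the oils at matching speeds, using the mean and standard deviation across the four loadings.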